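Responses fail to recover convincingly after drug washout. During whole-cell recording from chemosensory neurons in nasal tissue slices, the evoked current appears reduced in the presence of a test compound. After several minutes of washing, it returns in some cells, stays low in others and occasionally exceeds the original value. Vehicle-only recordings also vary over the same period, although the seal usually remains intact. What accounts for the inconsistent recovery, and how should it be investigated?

The likeliest explanation is that the response drifts independently of the drug, since vehicle recordings vary too. The apparent inhibition is therefore also unproven. Check these causes in order.

1. Rundown, run-up and adaptation can move responses either way. Wait about five minutes after break-in, include 2 to 4 mM MgATP and 0.3 mM GTP, and space brief stimuli at least two minutes apart. If longer rests restore the response, adaptation is responsible.

2. Access resistance can change despite an intact seal. Review the test pulses in existing recordings, which is the quickest check, and exclude cells changing by more than 20%.

3. Stimulus delivery can vary with slice movement, flow or mucus. Add fluorescein to the stimulus, and keep pipette position and bath level fixed.

4. A lipophilic compound may linger in tissue and tubing. Suspect this if recovery worsens with concentration or exposure, and use shorter applications, a 10 to 15 minute wash and a fresh slice each time.

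Get vehicle recordings stable first, requiring three baseline responses within about 15%. If responses are only a few pA, as can happen with dilute urine in mouse vomeronasal neurons, noise alone can mimic block and recovery. In that preparation, test whether 10 nM 17β-estradiol 3,17-disulfate (E1050) gives you much larger currents, though only a few apical neurons respond. Then interleave drug and vehicle cells on identical schedules and compare their normalised time courses, without selecting cells for recovery.

If drift persists, use perforated patch or compare separate preincubated and vehicle groups. A reproducible reduction relative to time-matched controls demonstrates inhibition even without washout.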